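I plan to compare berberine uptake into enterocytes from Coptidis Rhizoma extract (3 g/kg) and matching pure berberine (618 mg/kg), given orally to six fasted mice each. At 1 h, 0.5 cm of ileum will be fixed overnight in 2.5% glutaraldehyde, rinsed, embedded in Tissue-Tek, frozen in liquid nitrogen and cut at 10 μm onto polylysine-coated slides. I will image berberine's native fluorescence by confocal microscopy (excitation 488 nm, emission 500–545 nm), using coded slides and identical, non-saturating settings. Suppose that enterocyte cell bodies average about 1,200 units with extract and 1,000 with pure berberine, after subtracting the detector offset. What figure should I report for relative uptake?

The arithmetic gives 1,200 divided by 1,000, or 1.2, but that is an uptake ratio only if the light comes from berberine. Subtracting the detector offset removes the electronic baseline and leaves all the fluorescence of the tissue itself.

That worries me, because glutaraldehyde reacts with protein amines to form strongly fluorescent products that excite well at 488 nm and emit across 500–545 nm. Overnight fixation at 2.5% should make protein-rich enterocytes bright in an undosed mouse. Berberine, meanwhile, absorbs mainly near 345 and 425 nm, so 488 nm catches only its tail. How much would background matter? If it were 500 units, the true ratio would be 1.4, and at 900 units it would be 3. Modest differences in fixation could also produce the whole 200-unit gap. I expect background to be a large, probably dominant, part of both readings, and coded slides and identical settings cannot remove it.

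I also wonder how much berberine remains. It has no primary or secondary amine for glutaraldehyde to crosslink, so it can diffuse out or redistribute during overnight immersion and rinsing. Some may stay bound to nucleic acids, but that fraction need not reflect the cell content at 1 h. Subtracting a fixed blank would therefore only partly repair the measurement.

I would report no relative uptake figure from these images, since they establish neither a 20% increase nor similar uptake. Instead, I would promptly flush the ileum, snap-freeze it unfixed and image dry cryosections with excitation near 405–440 nm. I would include vehicle-dosed mice and undosed extract-spiked controls, because related alkaloids such as coptisine and palmatine also fluoresce. For the number itself, I would measure berberine by LC-MS/MS in rapidly washed, isolated epithelium, normalised to protein, and report that ratio.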